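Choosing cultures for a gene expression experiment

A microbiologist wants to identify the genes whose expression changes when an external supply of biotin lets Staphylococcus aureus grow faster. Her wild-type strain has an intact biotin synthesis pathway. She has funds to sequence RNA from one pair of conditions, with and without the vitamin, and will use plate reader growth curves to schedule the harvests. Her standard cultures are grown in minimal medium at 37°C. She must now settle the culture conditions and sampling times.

First find a temperature at which biotin actually speeds growth, starting with 30°C. A bacterium that makes the vitamin may gain nothing from a supplement at its optimum. Sequencing at 37°C could therefore reveal a response to biotin while saying nothing about faster growth. At 30°C, the supplemented cells may grow around one and a half times as fast. This has not been found consistently across laboratories, so verify it in the intended strain and medium before paying for libraries.

Run preliminary curves with and without biotin below, at and above the optimum, or at 30°C alone if only one run is possible. Deplete the medium with streptavidin if it might contain traces, since a few nanomolar is enough to erase the contrast. Wash an overnight culture once, dilute it to OD600 0.0001, and add either no biotin or 4 nM. A convenient arrangement is a shaken 48-well plate holding 500 µL per well, measured every 15 minutes. A synthesis mutant, if available, should grow only in the supplemented medium.

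Reserve about 40 hours for the cool run. For each curve, select the exponential phase, fit ln(blank-corrected OD) against time, and divide ln2 by the slope to obtain the doubling time. If the mutant behaves as expected but the wild-type rates match, explore another temperature before adding starvation passages.

Once a difference holds in independent cultures, schedule each harvest separately:

time = lag + doubling time × log2(target OD/starting OD)

Choose the same mid-exponential target density for both conditions, and confirm the timing in the vessels used for RNA collection. Sampling at one clock time would compare cultures at different stages of growth.

Report the temperature and medium with the expression data. Changes in fatty acid genes would be interesting, but the idea that membrane adaptation raises biotin demand in the cold remains unproven.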